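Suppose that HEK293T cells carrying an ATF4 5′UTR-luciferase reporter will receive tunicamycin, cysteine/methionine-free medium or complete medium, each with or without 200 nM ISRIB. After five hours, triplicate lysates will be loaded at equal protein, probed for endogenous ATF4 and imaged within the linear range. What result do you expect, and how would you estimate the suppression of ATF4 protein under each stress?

Model answer. One assay is serving for two stresses, which invites error if it is a proxy validated under only one of them. Under this starvation, ISRIB can return luciferase to baseline while some induced ATF4 remains, possibly because the reporter responds too weakly to reveal a remainder.

That error requires inferring the protein from the reporter. Although these cells carry the construct, the measurement is of ATF4 itself, so the bands can be read at face value.

I expect an essentially complete block under tunicamycin. Under starvation, the ISRIB band should lie between the fed and starved levels. For each stress, I would use ordinary densitometry, dividing the decrease caused by ISRIB by the increase caused by the stress.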